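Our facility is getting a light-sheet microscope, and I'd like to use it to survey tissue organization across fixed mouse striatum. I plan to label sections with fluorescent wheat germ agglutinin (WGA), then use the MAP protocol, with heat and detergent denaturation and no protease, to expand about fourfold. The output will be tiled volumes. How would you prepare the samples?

Skipping the protease doesn't protect you. In mouse brain, standard anchoring retains WGA signal poorly in MAP as well as in digestion-based protocols. That loss adds to a 64-fold dilution, so brightness before embedding is a poor guide, whichever microscope you use.

For a brighter result, stain with biotinylated WGA, wash, and incubate with streptavidin acrylamide, which has its own gel anchors. Avoid free biotin. Wash, embed and denature as usual, then wash again, incubate overnight with a biotin-coupled dye, wash and expand. In proExM of 100 µm sections, 16.7 µg/mL lectin and 20 µg/mL streptavidin acrylamide work, each for 20 hours at room temperature, with 6 µg/mL ATTO643 biotin for readout. Treat those as starting amounts for MAP.

Outcomes vary among labs, so image three adjacent sections at identical light-sheet settings: your planned stain, this one, and this one lacking WGA. Check brightness through the depth of each. Stay with your stain if it shows the organization you need. If it is dim and the streptavidin version is clearly above both others, use that for the survey.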